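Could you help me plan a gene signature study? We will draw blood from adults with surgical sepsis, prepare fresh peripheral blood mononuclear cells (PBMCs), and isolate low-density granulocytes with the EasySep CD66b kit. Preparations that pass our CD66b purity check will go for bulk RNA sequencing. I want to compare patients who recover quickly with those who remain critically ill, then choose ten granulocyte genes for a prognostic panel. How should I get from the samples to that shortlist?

First find out whose RNA you will be sequencing. In adults with surgical sepsis, this kit captures CD66b-low CD14⁺ monocytic cells from fresh PBMCs along with CD66b-high granulocytic cells. Both count toward CD66b purity, so a gene could reach your shortlist simply because one outcome group yields more monocytic cells.

Their usual share isn't established, so measure it in a few products from each group.

1. Block Fc receptors and stain an aliquot for viability, CD66b, CD14 and CD15.
2. Set the CD66b threshold with a control containing every stain except CD66b.
3. Gate live single cells, drawing the scatter gate wide enough to include monocytes.
4. Plot CD66b against CD14. Count the CD14⁺ CD66b-low cells, including any below the threshold. Treat CD15 as supporting evidence, since it can separate these populations poorly in septic PBMCs.
5. Estimate the monocytic share of RNA as fr/(fr + 1 − f). Here f is the monocytic fraction of cells, and r is their RNA yield per cell relative to granulocytes. If you lack a measured r, try a range.

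Give that last step the most weight. If f were 0.1 and r were 5, a tenth of the cells would supply about a third of the RNA, which could easily reorder your list.

If the RNA share is negligible in both groups, sequence and rank genes as planned, keeping CD14 in your routine purity stain. Otherwise, describe the material as "CD66b⁺ cells from PBMCs," report both populations' shares, and credit any signature to the mixture.

Because you want granulocyte genes specifically, a substantial share calls for a change in preparation. First try sorting CD66b-high CD14⁻ cells or depleting CD14⁺ cells before selection. Extra handling may activate or lose granulocytes, so recheck composition, recovery and activation. Build your shortlist from the preparation that passes all three.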